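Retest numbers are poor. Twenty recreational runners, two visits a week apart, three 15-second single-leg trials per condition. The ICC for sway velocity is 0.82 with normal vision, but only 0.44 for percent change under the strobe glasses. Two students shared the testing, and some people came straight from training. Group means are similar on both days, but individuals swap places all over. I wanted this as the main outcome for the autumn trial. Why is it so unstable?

The main culprit is probably the percent change itself. It carries the error from both conditions while canceling much of the stable difference between people that gave you 0.82. If your runners respond similarly to the strobe, little remains to rank them by. Also, with twenty people, 0.44 is very imprecise.

Calculate the ICC for raw strobe velocity first. If it is near 0.8, the ratio is the problem. If it is also poor, the strobe trials are noisy, and 45 seconds of data is probably too little. Give two practice trials, then record five of 20 seconds with rests.

Training fatigue comes next, followed by tester differences. Plot the between-visit differences by who had just trained and who changed tester. Ask for no hard exercise for 24 hours, and keep the tester, script, lighting and time of day constant. Similar group means argue against much overall learning.

For autumn, I'd make strobe velocity the primary outcome if it holds up, adjusting for its pre-intervention value. Add normal-vision velocity from that baseline visit as a covariate, and keep percent change secondary. Retest the revised protocol beforehand and use it to size the trial. If visual reliance itself must be primary, average the log ratio over two visits per time point, which should lift reliability to about 0.6.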